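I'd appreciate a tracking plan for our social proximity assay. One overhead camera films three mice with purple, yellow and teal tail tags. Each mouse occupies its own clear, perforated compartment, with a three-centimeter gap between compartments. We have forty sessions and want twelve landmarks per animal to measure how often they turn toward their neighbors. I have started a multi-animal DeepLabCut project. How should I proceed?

Most people would begin with the multi-animal project you have, and here that is a sound choice. It runs into trouble when bodies touch and overlap, because grouping points into individuals then causes omissions and swaps. For a fixed, tagged group in those conditions, a single-animal project with separate part names for each mouse can recover more. Your compartments keep the bodies apart, so you would gain little by rebuilding.

1. Define three individuals and your twelve shared landmarks.
2. Label frames from many sessions, covering turning, rearing and grooming near the walls.
3. Train the network, analyze the videos and stitch the detections into three tracks. Confirm that each track stays in its own compartment.
4. Hand-label some held-out frames and calculate the fraction of all those points recovered with the right identity, landmark and position. Add examples of any postures that fail.
5. Calculate heading from the midpoint of the ears to the nose, and compare it with the direction to each neighbor.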